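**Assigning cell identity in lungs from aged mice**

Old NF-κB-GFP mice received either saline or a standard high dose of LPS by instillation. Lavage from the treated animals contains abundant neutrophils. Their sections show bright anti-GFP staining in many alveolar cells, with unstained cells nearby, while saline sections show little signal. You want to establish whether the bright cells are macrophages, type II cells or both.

Proceed with ordinary co-staining. Reporter sections can be misleadingly blank after mild sterile stimuli, such as clean carbon particles, and responders must then be identified by qPCR of purified populations. Here the stimulus is high-dose LPS and the experimental tissue itself stains clearly, so that concern does not apply. Combine anti-GFP with pro-surfactant protein C and a macrophage marker such as CD68. Set thresholds using saline and no-primary controls, count double-positive cells in systematically sampled fields, and report the reporter-positive fraction of each cell type per mouse.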